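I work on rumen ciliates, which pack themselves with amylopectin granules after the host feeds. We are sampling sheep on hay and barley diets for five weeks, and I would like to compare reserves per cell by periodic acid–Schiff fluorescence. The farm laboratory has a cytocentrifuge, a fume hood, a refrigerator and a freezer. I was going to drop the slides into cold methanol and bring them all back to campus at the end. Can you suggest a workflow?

I would change the preservation step to paraformaldehyde followed by refrigerated buffer. Alcohol helps retain soluble glycogen, but amylopectin granules do not dissolve in cold water. In Toxoplasma cysts, fixation and storage in methanol at −20 °C lower this fluorescence while leaving trends visible. If ciliates behave similarly, your diets might rank correctly while well-stocked cells are scored as depleted. The evidence is qualitative and comes from another organism, so start with a check.

1. Divide one sample between your methanol procedure and the procedure below. Stain some slides promptly and others after five weeks, using identical settings. This also tests storage in buffer, for which no time limit is established.
2. Fix the deposited cells for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), working in the hood.
3. Keep the slides submerged in PBS at 4 °C, including during transport. Do not assume that transferring them to methanol after fixation is harmless, as that is untested.
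4. On campus, digest a control slide overnight at room temperature with 10–25 units of amyloglucosidase in pH 4.6 citrate buffer. It should lose most of its signal relative to a buffer-only slide. Swallowed plant starch also stains, so exclude recognizable feed grains from your measurements.
5. Wash three times in tap water and apply 0.5% periodic acid for exactly 5 minutes. Follow with Schiff reagent, diluted 1:10 in tap water, for exactly 10 minutes in darkness, then wash ten times. Try 1:4 and 1:20 in your pilot too.
6. Image central optical sections of about 30 random cells per sample in the red channel, at a single exposure that leaves the brightest unsaturated.
7. Express each intensity bin as a fraction of the cell's pixels, hold the cutoffs constant, and summarize by sheep.

Above all, preserve both diets identically and never combine intensities from different fixatives.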